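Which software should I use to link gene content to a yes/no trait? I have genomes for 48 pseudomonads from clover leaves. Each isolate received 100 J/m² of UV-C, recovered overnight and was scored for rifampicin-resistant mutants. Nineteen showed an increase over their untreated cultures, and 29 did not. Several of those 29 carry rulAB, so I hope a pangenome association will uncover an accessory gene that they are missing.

Fix the trait labels before choosing software. That dose can kill so heavily that mutable isolates score negative, even with several rulAB operons, so your association might track UV tolerance.

Treat the 29 as unknown. Retest the collection in independent cultures at 0, 2, 5, 10, 20 and 100 J/m², measuring survival before recovery. At each dose, divide the median mutant frequency by the untreated median. Code an isolate as "not detected" only if it also stays flat at low doses that it survives well. Then run the association.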